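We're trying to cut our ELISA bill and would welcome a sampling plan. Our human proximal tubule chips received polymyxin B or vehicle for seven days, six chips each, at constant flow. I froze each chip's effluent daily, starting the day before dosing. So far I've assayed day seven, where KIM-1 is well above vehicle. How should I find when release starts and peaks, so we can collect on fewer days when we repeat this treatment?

KIM-1 is a suitable readout for this. It misleads when a flat result for some other compound is taken as safety on the strength of a polymyxin B control. You are following polymyxin B itself, which already raises the marker in your chips, so an ordinary time course will do.

1. Thaw the samples once and assay them in duplicate. Keep each chip's series on one plate, with treated and vehicle chips balanced across plates.
2. Dilute and rerun anything above the standard curve.
3. Multiply concentration by collected volume and divide by collection time to obtain release rate. Express this relative to the same chip's predose rate.
4. Plot every chip, and compare log ratios between groups using a repeated-measures model with chips as replicates.
5. Define onset beforehand, for example as the first of two consecutive days above vehicle, and identify the day of greatest release. If that is day seven, the peak may lie later.

For future runs, keep the predose, onset, peak and final collections.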